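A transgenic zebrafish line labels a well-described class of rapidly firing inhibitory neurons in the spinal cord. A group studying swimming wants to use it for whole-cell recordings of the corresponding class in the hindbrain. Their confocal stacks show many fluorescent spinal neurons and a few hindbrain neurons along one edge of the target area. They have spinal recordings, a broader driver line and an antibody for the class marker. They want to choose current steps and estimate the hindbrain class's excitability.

A neuron glows when its regulatory state activates the transgene. The number of labeled cells of each type is therefore the number present multiplied by that type's probability of expression. Both factors can vary between regions.

The mean of any recorded property is Σ(fₖ × mₖ), where fₖ is the fraction of labeled cells belonging to type k and mₖ is that type's mean. If all expression probabilities fall by the same factor, labeling thins but the mean holds. If expression shifts to another type, labeling can thin while the mean moves severalfold. Widening the spinal ranges leaves them centered on a type that may no longer be labeled.

The mouse line G42 behaves this way. It marks fast-spiking cells in neocortex, but its sparse piriform cells adapt and have roughly 450 MΩ resistance, 1 ms spikes and 70 Hz peak rates. Those figures rest on little data and do not predict fish values. The reasoning does give a way to test the fish line.

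1. Map labeled density and position against the broader driver, since a deficit or displacement warns that the mixture may differ.
2. Measure resistance with a small pulse, then set ΔI = ΔV/R. A 5 mV increment at 1 GΩ requires 5 pA. Sample fast enough to resolve the narrowest spikes.
3. Patch labeled spinal neurons in the same preparations. Normal firing there makes poor technique an unlikely explanation.
4. Patch hindbrain cells labeled by the broader driver. This comparison matters most because it holds the region constant.
5. Extract resistance, time constant, rheobase, half-width, maximum rate, sag, last-to-first interspike interval ratio and interval variability. Transform each using z = (x − pooled mean)/pooled standard deviation, then cluster with Ward's method.
6. Stain for the class marker.

If the sparse cells form their own cluster, describe them separately and estimate the class's excitability from the broader, marker-verified population.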